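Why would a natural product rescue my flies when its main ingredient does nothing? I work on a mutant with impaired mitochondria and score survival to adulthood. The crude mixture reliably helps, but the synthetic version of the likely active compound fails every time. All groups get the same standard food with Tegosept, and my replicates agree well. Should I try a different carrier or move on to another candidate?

Before doing either, try leaving out the Tegosept. Also called nipagin, it can harm mitochondria. If your synthetic preparation is mildly toxic too, the combined burden could cancel its benefit while the natural mixture still works. Giving everyone the same food does not control for that interaction, and replicates simply repeat it.

Make food with and without Tegosept, including any agar the larvae touch. On each, test no supplement, the compound and the mixture, keeping dose and delivery unchanged. Run healthy flies on all six diets, since even a small drop in their survival hints at toxicity. Start with at least five independent groups of 25 first-instar larvae per condition, use fresh food and record microbial growth.

For each food, subtract unsupplemented from supplemented survival. The benefit without Tegosept minus the benefit with it estimates masking. Calculate its confidence interval with groups as replicates.

The evidence comes from one fly mutant and the mechanism is untested, but the whole benefit can be hidden. If the compound still fails, examine purity, dose, uptake and combinations.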